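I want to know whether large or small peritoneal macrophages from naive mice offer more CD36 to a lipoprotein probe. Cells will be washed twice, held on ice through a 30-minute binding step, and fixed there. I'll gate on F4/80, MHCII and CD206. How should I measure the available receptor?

Sampling one compartment can mislead when material crosses its boundary, as when a metabolite drops inside cells, possibly because they export it. At 37 °C, MHCII-high macrophages gain surface CD36, probably from within. That may be why the small subset takes up more fatty acid despite staining lower in the cold.

Such movement needs warmth, however, and your cells stay on ice until fixed. Membrane traffic essentially stops there, so probe and antibody meet the same receptor pool. Use a standard surface stain: apply Fc block and saturating anti-CD36 to a parallel aliquot on ice, wash, and compare background-subtracted medians. Expect more on the large residents.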